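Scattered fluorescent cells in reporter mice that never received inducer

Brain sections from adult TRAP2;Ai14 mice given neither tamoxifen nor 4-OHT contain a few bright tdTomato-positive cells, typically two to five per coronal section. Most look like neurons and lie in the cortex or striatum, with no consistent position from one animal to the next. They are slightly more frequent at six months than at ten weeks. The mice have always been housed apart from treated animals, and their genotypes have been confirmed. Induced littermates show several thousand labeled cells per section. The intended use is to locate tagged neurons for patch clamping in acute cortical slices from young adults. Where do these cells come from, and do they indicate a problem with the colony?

These cells almost certainly reflect normal tamoxifen-independent recombination, and the colony is fine. A little CreER occasionally reaches the nucleus without ligand, and Ai14 recombines so readily that it records these rare events. The label is permanent, so cells accumulate with age, and they are as bright as induced cells because the same promoter drives tdTomato. Germline recombination would instead produce widespread red tissue.

Two to five cells against several thousand is roughly 0.1% background, so you are very unlikely to patch one by accident. Go ahead with the recordings, with a few routine habits:

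1. Use young, age-matched mice and a consistent interval after induction. One to two weeks gives bright somata.
2. Compare uninduced and induced counts once in your target area and layer, using existing sections, since the local ratio is what matters.
3. Include home-cage mice given 4-OHT if you want to attribute tagging to an experience. Ordinary activity during the drug window labels far more cells than leak does.
4. Record neighboring unlabeled neurons in the same slices for comparison, and keep fluorescence searches brief to limit photodamage.

The only finding that would warrant another look is an untreated animal with hundreds of cells per section or uniformly red tissue. In that case, check for inducer exposure or a recombined reporter allele, and avoid breeding from it.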